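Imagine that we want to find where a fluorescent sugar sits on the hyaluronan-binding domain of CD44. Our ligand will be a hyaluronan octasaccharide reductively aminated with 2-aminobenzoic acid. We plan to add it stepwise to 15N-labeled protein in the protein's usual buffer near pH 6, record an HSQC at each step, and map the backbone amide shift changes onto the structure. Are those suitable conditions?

Yes, they are. You may remember that this label comes with a surprising recommendation. When you want restraints from both the aniline NH and the ring-opened GlcNAc amide NH of the labeled tetrasaccharide, free in solution, you work at pH 9.4 and 5 °C.

Now ask whose protons we are watching today. The HSQC selects protons attached to nitrogen-15, and the enrichment is in the protein. Neither linker NH contributes to our map. Both could be invisible, and the ligand would still perturb the residues around its binding site.

The protein's backbone amides, on the other hand, are essential. At pH 9.4, many of the exposed ones would exchange fast enough to weaken or disappear, and the surface is exactly where we expect a sugar to bind. We would be sacrificing our readout for two signals that we have no use for.

So we keep the usual buffer near pH 6, match the ligand stock to it, and carry out the titration as planned.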